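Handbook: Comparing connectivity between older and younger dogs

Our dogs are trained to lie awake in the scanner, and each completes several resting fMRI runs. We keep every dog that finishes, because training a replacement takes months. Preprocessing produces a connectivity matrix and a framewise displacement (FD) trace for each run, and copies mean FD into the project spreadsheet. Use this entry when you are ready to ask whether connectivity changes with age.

1. Return to the full traces, because constant trembling and occasional swallowing can yield identical means.
2. Capture size and spikiness with the mean, median, standard deviation, skewness, log maximum, and fitted gamma shape and log scale.
3. Capture tempo with maximal overlap wavelets: take the variance fraction at 0.01–0.08 Hz and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz). Add the three Hurst estimates from MATLAB's wfbmesti for persistence.
4. Average over runs, standardize across dogs and extract principal components, since the features overlap. Confirm that split halves give similar loadings.
5. Compare ages on features and components, then covary about five components, because even small ones can separate groups.
6. Regress those components from connectivity and test whether the features predict the residuals, using partial least squares with permutations. Add components until prediction fails. Never skip this, since five is a preliminary figure from humans.
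7. Report the age effect under both mean FD and component adjustment, because adjustment can remove real aging effects. Breathing and global signal remain possible explanations.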